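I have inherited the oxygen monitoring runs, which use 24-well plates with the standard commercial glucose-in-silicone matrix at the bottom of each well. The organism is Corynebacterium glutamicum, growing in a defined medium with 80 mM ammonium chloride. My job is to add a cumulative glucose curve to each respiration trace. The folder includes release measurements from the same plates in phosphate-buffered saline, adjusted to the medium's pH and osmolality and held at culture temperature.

These numbers arise as water enters the silicone and dissolves the crystals. Ammonia may react with that concentrated glucose, though this is unproven. Either way, ammonium above about 20 mM roughly halves measurable delivery from this matrix, and bigger wells don't change the material. So my saline curve probably runs about twofold high, however well matched. I need this plate filled with our actual medium, without cells. I'll assay three separate wells per time point, correct for evaporation by weighing, and fit glucose mass = rate × time + initial burst.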